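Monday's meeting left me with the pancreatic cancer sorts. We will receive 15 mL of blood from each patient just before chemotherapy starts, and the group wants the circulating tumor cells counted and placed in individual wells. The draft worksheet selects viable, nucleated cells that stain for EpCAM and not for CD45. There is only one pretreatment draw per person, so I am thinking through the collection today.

Whatever goes to waste is gone, and that worksheet would send tumor cells bearing CD45, possibly borrowed from leukocyte vesicles, straight there. I'll flag leukocytes with a single lineage channel containing CD3, CD14, CD16, CD19, CD20 and CD56 instead.

Plate one gets EpCAM-positive, lineage-negative cells, with CD45 status simply recorded. Plate two gets EpCAM-positive, lineage-positive events, since pancreatic tumor cells can carry CD16 as well. I won't count or discard those until I have images and preferably copy-number profiles. Neither plate has proven purity, so I'll also image plate one and run healthy blood alongside.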